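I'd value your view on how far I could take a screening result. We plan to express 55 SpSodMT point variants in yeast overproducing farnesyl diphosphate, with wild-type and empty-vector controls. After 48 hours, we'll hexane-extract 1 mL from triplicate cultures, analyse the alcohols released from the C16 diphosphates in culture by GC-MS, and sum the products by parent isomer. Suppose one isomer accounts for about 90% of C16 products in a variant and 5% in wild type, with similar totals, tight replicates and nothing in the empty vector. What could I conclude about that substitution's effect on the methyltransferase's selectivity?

Let's follow one molecule. Farnesyl diphosphate binds SpSodMT, receives a methyl group and becomes a cation, and the active site steers it towards a particular C16 diphosphate. That product then sits in the yeast cytosol until a phosphatase or chemical hydrolysis releases an alcohol. It may rearrange during hydrolysis, and over the remaining hours it could be metabolised, evaporate or stay in a membrane before the hexane arrives. We therefore measure the survivors of several steps, and different isomers may survive unequally.

Could that create our result? Going from 5% to 90% takes the isomer's ratio to everything else from about 1:19 to 9:1, a roughly 170-fold change. But a given molecule meets the same phosphatases, medium and solvent whichever enzyme made it. A fixed recovery bias would distort both percentages while cancelling out of that fold change. To fake the switch, one substitution in the methyltransferase would have to alter the yeast's relative handling of the isomers enormously. Similar totals argue against a very different load on those pathways, and they also argue against the other products simply disappearing, since our isomer has risen about 18-fold in absolute amount. Summing by parent isomer deals with the several alcohols that one diphosphate can yield, provided the assignments are sound, and the empty vector shows that the products depend on the enzyme.

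So we can conclude that the substitution strongly redirects product selectivity, turning a minor wild-type product into the dominant one while preserving overall C16 output in yeast. We should report the 90% as its share of the products recovered from culture. An exact intrinsic ratio or a claim about catalytic rate would need purified enzyme, but the selectivity switch is well supported by this screen.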